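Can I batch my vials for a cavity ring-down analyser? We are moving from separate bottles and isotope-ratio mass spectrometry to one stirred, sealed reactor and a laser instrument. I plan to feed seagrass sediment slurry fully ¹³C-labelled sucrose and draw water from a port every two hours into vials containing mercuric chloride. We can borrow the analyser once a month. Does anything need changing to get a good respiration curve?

**Best answer:** Most people read each poisoned vial as a snapshot of the reactor, which credits the incubation with any ¹³CO₂ made while the vial waits. Water from sucrose-fed seagrass slurries sometimes shows signs of ongoing metabolism despite nominally heavy mercury dosing, and a laser cannot tell when the gas formed.

Split every 5 ml draw, starting at zero. Freeze 2 ml at −20 °C at once for sucrose analysis by GC–MS. Seal 3 ml in a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, checking that it is dosed and mixed.

Multiply the fall in molar sucrose concentration by twelve. Drop and report any vial whose inorganic ¹³C above natural background exceeds that figure beyond measurement error. Smaller failures can slip through, since some consumed carbon becomes cells and products. People do use this cross-check, though its advantage over poison alone is unmeasured.

Also test whether live water, poisoned and then labelled, gains ¹³CO₂ over a month, against fresh, poisoned sterile and unpoisoned controls. Book the GC–MS when you book the laser.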